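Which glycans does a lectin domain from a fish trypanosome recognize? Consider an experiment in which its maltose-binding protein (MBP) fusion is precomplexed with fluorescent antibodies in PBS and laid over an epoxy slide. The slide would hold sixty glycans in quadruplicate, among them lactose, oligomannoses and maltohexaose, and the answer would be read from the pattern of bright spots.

Fluorescence marks retained fusion, and either the lectin or MBP can retain it. Assigning a spot to the lectin therefore requires silencing MBP.

In solution, occupancy is c/(c + Kd), where c is competitor concentration. For 10 mM maltose, roughly 10,000 times Kd, that predicts 99.99%. Yet tag signal remains on maltotriose and longer maltodextrins, so occupancy cannot certify blank spots. Maltotriose does blank them.

Hence, bind in 10 mM maltotriose, keep competitor in the washes, and run matched MBP alone with and without it. Accept glycans positive in all four spots and negative with blocked MBP.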